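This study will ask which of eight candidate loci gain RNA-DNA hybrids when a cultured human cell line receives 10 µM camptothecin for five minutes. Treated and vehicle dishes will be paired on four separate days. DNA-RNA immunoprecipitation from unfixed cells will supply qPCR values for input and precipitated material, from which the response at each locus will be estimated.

**Eligible samples.** Only dishes washed with PBS and held in drug-free medium for 15 minutes at 37°C will enter the primary analysis. Lysis in 0.5% SDS with 62.5 µg/ml proteinase K will follow, with identical timing in both arms. This requirement matters most. At selected loci, lysis straight after the pulse conceals short-lived gains and diminishes lasting ones, and later normalization cannot restore a missing signal.

**Calculation.** Percent input will be normalized to a spike-in. For each locus and day, we will calculate log2(treated/vehicle), then report the mean and its 95% confidence interval. A gain must be reproducible and sensitive to RNase H. A negative locus will define background.

**Interpretation.** The benefit of recovery is documented at selected gain loci, and we will not assume it holds genome-wide or where hybrids decline. Whether hybrids also accumulate during washout is unsettled, so the estimates may differ from the gains at drug removal. Every estimate will therefore be labeled with both the five-minute exposure and the 15-minute recovery.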